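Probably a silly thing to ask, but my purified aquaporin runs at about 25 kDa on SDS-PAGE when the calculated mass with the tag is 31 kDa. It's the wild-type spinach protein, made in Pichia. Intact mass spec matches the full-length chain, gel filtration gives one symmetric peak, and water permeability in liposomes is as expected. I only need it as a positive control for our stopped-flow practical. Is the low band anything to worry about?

No, that's normal for an aquaporin. Hydrophobic membrane proteins bind SDS differently from soluble markers and often stay partly folded, so running at 25 kDa instead of 31 is unremarkable. Your intact mass shows that the chain is complete, and the gel filtration and permeability show that it's well behaved and active. Go ahead and use it as your positive control.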